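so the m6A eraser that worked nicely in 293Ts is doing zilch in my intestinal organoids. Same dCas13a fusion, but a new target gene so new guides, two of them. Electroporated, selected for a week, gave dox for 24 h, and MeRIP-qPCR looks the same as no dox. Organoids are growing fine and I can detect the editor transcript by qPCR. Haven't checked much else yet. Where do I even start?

Start by checking for editor protein after dox. My best bet is that too few cells make enough of it, because inducible cassettes often silence or express patchily in organoids, and qPCR can pick up leaky transcription or leftover plasmid DNA.

These are the causes I'd consider, likeliest first:

1. Expression is weak or patchy. Run a western with and without dox, using your 293Ts as a positive control, and stain for the tag to see how many cells express it. Try 0.5 to 2 µg/ml dox. If only a minority respond, sort or pick good clones. If the construct doesn't integrate, much will be gone after a week, so move to piggyBac or lentivirus.
2. Neither guide works, which is common with only two. Check today where they sit compared with your old successful guide. If your fusion is dLwaCas13a on a short linker to the ALKBH5 catalytic domain, its reach seems very short, so if both spacers miss the methylated A, even by a few bases, order two or three that cover it. Test your guides in 293Ts beside the old one, provided the target sequence matches and is expressed and methylated there. Otherwise use a reporter carrying the region. If they fail with a different fusion, try four to six more within about 100 nt of the site, both covering and flanking it.
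3. The induction is too short. The protein has to accumulate before it can work through the existing methylated RNA. Collect at 24, 48 and 96 hours, refreshing dox every day or two.
4. The site isn't methylated in organoids, or MeRIP is hiding the change. Check your existing data for enrichment over IgG and an unmethylated region. Neighbouring sites on the same fragment can mask editing, so try SELECT, with about 10 µM STM2457 for 48 hours as a control for loss of methylation.

For the next round, do the time course and protein check together, and add your proven guide if its target is conserved and methylated in the organoids. If that guide works, focus on the new guides and site. If it fails too, focus on expression, including the guide cassette. Include a non-targeting guide with dox as well, since a leaky editor could already have edited your no-dox sample.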